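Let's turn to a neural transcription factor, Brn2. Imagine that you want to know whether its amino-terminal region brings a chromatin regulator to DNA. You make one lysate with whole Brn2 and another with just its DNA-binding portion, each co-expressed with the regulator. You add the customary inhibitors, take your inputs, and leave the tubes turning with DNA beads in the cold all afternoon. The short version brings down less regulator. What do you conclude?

If you say that the amino terminus is required, you may be assigning it a job it doesn't have. The short protein might bind perfectly well and simply have been destroyed that afternoon. Deletions can uncover regions that invite degradation, and your customary inhibitors do little against the proteasome. Your inputs only tell you what was there at lunchtime.

So keep the cocktail, and add fresh MG-132 to every tube, at twenty micrograms per milliliter throughout binding. That figure comes from shortened Oct4, and the evidence is slim, so try it beside plain DMSO. Blot the entire mixture, beads and all, before and after. After divided by before should be about one for both baits and the regulator. If it isn't, fix the timing or the inhibitors first.

Then ask two more questions. Is the DNA right? A dimer site and a monomer site can recruit differently. And did either construct change how much regulator you started with? Take bound over input, subtract that ratio for regulator alone, and compare at similar amounts of recovered bait.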